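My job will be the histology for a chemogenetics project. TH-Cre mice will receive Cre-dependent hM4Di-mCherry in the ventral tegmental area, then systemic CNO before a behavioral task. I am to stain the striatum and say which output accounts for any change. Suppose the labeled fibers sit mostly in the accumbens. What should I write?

A quick "accumbens-specific" could overlook other inhibited outputs. This fusion can stain less striatum than unfused mCherry despite similar midbrain labeling, and CNO acting at cell bodies could reduce output through axons I can't see. I need several mice per construct, matched for serotype, promoter, titer, injection and expression time, then stained and imaged together. If the labeled midbrain populations differ, I'll co-express a distinguishable cell filler with the receptor before deciding. If cells and axons agree, I'll keep the fusion map. If mCherry reaches further from matching cells, I'll report that whole territory as potentially affected.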